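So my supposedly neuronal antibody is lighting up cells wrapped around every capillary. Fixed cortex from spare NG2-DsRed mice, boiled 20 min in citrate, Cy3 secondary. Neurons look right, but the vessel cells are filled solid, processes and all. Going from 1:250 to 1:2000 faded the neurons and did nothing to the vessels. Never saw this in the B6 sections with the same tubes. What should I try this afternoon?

My best bet is that you're seeing surviving DsRed. NG2-DsRed fills pericytes, including their processes around capillaries, and it shows up in the same channel as Cy3. DsRed can stay fluorescent through a citrate boil that quenches GFP, so it could account for the entire vessel signal. That would explain both the clean B6 sections and why diluting the primary only faded the neurons. Survival varies between labs and preparations, so confirm it in your tissue.

This afternoon, take a spare NG2-DsRed section through the same citrate treatment, mount it without any antibodies and image it at your Cy3 settings. Put an unboiled, unstained section beside it to show the native reporter pattern, and a boiled, unstained B6 section for background. If the same vessel cells glow in the boiled reporter section but not in B6, you have your answer in about an hour.

The fix is to switch to a far-red secondary such as Alexa Fluor 647, at about 1:500, and return the primary to 1:250. If you have sections already in primary, you can finish them that way today. Far-red is safer than 488 because immature DsRed can emit some green. If green is your only option, check the unstained section in that channel first. I wouldn't boil for longer, since that risks the tissue and your epitope, or rely on borohydride bleaching, which DsRed can also survive.

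If the boiled, unstained reporter section is dark, run a secondary-only control. An anti-mouse secondary can pick up endogenous IgG around vessels, especially if these spare animals were less well perfused than the B6 mice, although that usually outlines vessels or fills their lumens. A Fab anti-mouse block or a subclass-specific secondary should help. Blood autofluorescence is easier to spot, as it sits inside the vessel and appears in several channels.

Only if both controls are dark would I suspect the primary, and then I'd compare it with an antibody against a different epitope. Meanwhile, your B6 sections remain a good option for the experiment.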